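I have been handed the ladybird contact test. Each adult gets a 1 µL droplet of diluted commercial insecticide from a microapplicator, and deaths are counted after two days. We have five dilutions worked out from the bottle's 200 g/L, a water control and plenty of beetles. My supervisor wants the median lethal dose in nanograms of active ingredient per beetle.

A quick answer would carry any label error into every dose. Bottles can be tens of percent off, and a weak one makes the ingredient look safer however well I pipette. Evidence on how often this happens is limited, so I will check ours.

I will have three portions assayed by validated chromatography against a certified standard, dilute from that result, and have each dosing solution analysed too. Weighing a run of droplets will check their volume. My dose in ng per beetle is then measured concentration (ng/µL) × measured droplet volume (µL).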